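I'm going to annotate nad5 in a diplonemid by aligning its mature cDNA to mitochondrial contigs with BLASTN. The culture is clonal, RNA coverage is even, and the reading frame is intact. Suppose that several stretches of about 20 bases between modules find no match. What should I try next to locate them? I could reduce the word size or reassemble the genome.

Both options still rely on one test of presence, which is close resemblance to the query. A detector that needs a particular local feature reports nothing when that feature changes. An antibody to the DNA base hydroxymethylcytosine, for example, can barely bind its target when the opposite strand is unmodified, although nobody knows why.

For your aligner the reason is known. Diplonemid mitochondria often edit module ends densely, from A to I and from C to U. The alignment breaks off at the cluster, and the remainder looks like an undiscovered mini-module. You would get too many modules, with the real ones too short, and smaller words may still miss the sequence.

Try the neighbours first. Take about 30 genomic bases after the upstream match and 30 before the downstream match, in transcript orientation. Continue both alignments without gaps, allowing genomic A against cDNA G and genomic C against cDNA T. Either side, or both, may fill the gap. If so, move the boundaries and record the editing. Otherwise, search all contigs and raw DNA reads with those allowances, and call the stretch unassigned until you find it.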